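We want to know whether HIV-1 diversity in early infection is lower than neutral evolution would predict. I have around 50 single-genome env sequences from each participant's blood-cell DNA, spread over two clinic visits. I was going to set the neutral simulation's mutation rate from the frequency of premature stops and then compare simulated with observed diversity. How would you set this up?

A raw stop frequency could inflate your neutral expectation and mimic purifying selection. In cellular DNA, deal with APOBEC3 first by checking tryptophan codons in its preferred contexts for excess G-to-A changes. If you find editing, model those sites separately. Their stops recur independently even among 50 genomes, so merge them only given evidence of descent, such as shared mutations outside hotspots.

Other matching stops usually represent one surviving lineage. Count them once per participant across both visits, then simulate using three times the event count divided by all genomes' summed stop-creating opportunities at those remaining sites.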